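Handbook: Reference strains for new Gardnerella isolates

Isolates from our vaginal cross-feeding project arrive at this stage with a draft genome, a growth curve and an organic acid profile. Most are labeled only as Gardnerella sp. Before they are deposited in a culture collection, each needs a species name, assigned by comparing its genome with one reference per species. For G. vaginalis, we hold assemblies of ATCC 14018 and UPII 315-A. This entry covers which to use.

Most people would reach first for the type strain, ATCC 14018, and here they are right.

That choice goes wrong when a strain must stand for its species' metabolism. ATCC 14018 carries an early stop codon in the pyruvate formate-lyase gene and gives no detectable formate, whereas UPII 315-A secretes this acid, which another vaginal anaerobe can use. Fermentation work therefore requires verifying the pathways in the exact strain. This task is to assign names from genomes, so proceed normally.

1. Check each assembly for completeness and contamination, because poor or mixed assemblies can mislead the comparison.
2. Use ATCC 14018 and the type strains of the other Gardnerella species as references, because species names are formally attached to them.
3. Calculate average nucleotide identity against each. One stop codon has a negligible effect on this genome-wide measure.
4. Assign the name when identity exceeds the customary boundary of about 95–96%. Flag borderline cases, because the boundary is approximate.
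5. Record the reference accessions so that others can repeat the assignment.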